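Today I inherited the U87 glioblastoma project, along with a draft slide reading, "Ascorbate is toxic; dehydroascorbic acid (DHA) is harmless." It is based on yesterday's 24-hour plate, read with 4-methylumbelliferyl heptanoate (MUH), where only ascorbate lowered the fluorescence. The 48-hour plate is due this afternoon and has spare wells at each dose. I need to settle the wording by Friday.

I will fix today's wells straight after reading MUH and stain their protein with sulforhodamine B. DHA is my priority, because MUH measures esterase activity and can stay flat with up to about half the protein missing, even when it detects ascorbate properly. That may not happen in our cells, so I will also count the spare wells.

For both assays, I will subtract blanks and divide by the corrected untreated signal. If protein and counts fall with DHA, I will follow them and replace "harmless" with "active, though weaker than ascorbate."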